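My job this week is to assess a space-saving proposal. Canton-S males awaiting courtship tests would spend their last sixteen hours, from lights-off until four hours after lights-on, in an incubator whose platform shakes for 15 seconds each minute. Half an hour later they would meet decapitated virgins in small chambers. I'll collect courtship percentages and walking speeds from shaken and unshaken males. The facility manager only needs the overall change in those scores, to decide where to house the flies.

Shaking experiments do have a trap. One night, ZT12-ZT0, leaves morning courtship in these males roughly intact, whereas ZT16-ZT4 lowers it and sixteen hours severely impairs it. And if I wanted to argue that a sixteen-hour deficit wasn't just due to the amount of shaking, I'd need a group given the same total over a shorter period with the same finish.

But the manager only needs the overall change. Whether it comes through lost sleep, stress or fatigue, the housing decision is the same. The incubator already sets the schedule, and ordinary undisturbed controls give exactly the comparison she wants. My steps are these.

1. I'll agree with her beforehand on how large a change in courtship would be unacceptable.
2. I'll collect males of the same age and randomly split them between the shaking incubator and a still one, matching food, temperature, humidity and lighting.
3. I'll run the platform just as proposed, from ZT12 to ZT4 at 15 seconds per minute, where ZT0 is lights-on.
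4. About thirty minutes after it stops, I'll load both groups into chambers with decapitated virgins and film them side by side for ten minutes.
5. With the videos coded, I'll score the percentage of time spent courting and track walking speed. I expect much less courtship and slower movement in the shaken males, and both count toward the cost of this housing.
6. I'll repeat this on separate days with fresh flies, then calculate shaken minus undisturbed for each measure, with confidence intervals that allow for the day.

I'll send her those two differences as the net effect of the shaking. If courtship falls by more than her limit, as I expect, the flies stay in the still incubator. If the loss is clearly within it, she can use the shared space.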